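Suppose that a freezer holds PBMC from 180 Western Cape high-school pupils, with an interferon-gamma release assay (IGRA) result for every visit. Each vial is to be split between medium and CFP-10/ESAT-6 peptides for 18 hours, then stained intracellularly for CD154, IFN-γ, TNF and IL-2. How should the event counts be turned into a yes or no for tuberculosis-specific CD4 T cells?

Count CD4 cells making any of IFN-γ, TNF or IL-2, and require their frequency to be both significantly above background and at least three times it. Each part follows from how the counts are produced.

The peptide well yields s positive cells among S CD4 cells, and the medium well yields u among U. The obvious estimate is d = s/S − u/U.

The first and largest requirement is that d should track sensitisation. For CD154, d is positive in more than half of South African adolescents who have yet to convert their IGRA, and it shows no significant gain when they do. Why is unsettled. The three cytokines go from barely detectable to significantly higher, so they define s and u, with each cell counted once.

Next, counts fluctuate. Imagine 3 events against 1, with 100,000 cells per well. Chance easily produces that positive d. Therefore fit s, S, u and U across samples with the Bayesian mixture model MIMOSA, and demand a false discovery rate of at most 0.01.

With many events, even a modest excess can be significant. Adding s/S ≥ 3 × u/U gives a workable rule, under which a background of 0.01% demands at least 0.03%. The price is that roughly one recent converter in three, and one persistently positive pupil in ten, goes uncalled.

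Finally, d is only as specific as the antigen. Lysate overlaps with BCG and environmental mycobacteria, and most of these vaccinated adolescents pass with it while IGRA-negative, so s must come from CFP-10/ESAT-6.

The premise about CD154 varies between laboratories. Check it by computing d and the full rule, for CD154 and cytokines, in your IGRA-negative and IGRA-positive pupils. Admit CD154 under whichever scoring separates them. Until then, list CD154-only responses apart, with specificity unconfirmed, and let the cytokines decide.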